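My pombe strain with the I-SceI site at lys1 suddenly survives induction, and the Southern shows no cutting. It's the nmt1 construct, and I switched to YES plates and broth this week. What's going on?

It's almost certainly the YES. Yeast extract contains enough thiamine to repress nmt1, so I-SceI stays off even if you add none yourself. That explains both the survival and the uncut Southern, and your strain is probably fine.

For the next run, I'd do this:

1. Streak from the freezer onto EMM with the required supplements and 15 µM thiamine. If I-SceI is on a plasmid, keep selection on, since a week in YES may have allowed plasmid loss. Include lysine if the insertion disrupts lys1, or if repair might.
2. Grow a preculture to mid log phase in the same medium, then wash three times in thiamine-free EMM or water.
3. Split into EMM with and without thiamine, diluting enough that the cells stay in log phase. An overnight culture can easily saturate before cutting starts.
4. Allow about 14 to 16 hours at 30 °C for expression to begin, because the cells must dilute their stored thiamine. Take Southern samples at 0, 16, 20 and 24 hours, or use the times that worked before.
5. For survival, plate equal numbers of washed cells on EMM with and without thiamine, and count after four to five days. YES plates are fine for measuring recovery after a liquid induction, but they won't induce.

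For an early check, look under the microscope at around 20 to 24 hours. Elongated cells in the thiamine-free culture alone are a good sign of cutting, and worth seeing before you commit to another blot.

If it still doesn't cut in EMM, first make sure that the medium and supplement stocks are free of thiamine. Then amplify across the site and sequence it, or digest the product with commercial I-SceI, since leaky expression can select for uncuttable sites. If the site is intact, retransform with a verified construct or use an earlier stock. Always maintain the strain on thiamine so that those escapers don't take over.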